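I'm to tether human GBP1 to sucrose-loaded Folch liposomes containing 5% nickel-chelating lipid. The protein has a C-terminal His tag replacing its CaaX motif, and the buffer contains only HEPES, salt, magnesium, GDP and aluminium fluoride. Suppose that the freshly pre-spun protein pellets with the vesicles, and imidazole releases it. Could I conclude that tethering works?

Nickel stripping is the obvious concern, but this buffer has no EDTA or similar chelator. What makes me pause is using sedimentation on a protein known to self-assemble, since big particles come down whether bound or free.

Farnesylated GBP1 can make mostly free discs and stacks beside Folch, even with phosphatidylserine or PI(4,5)P2 added, while binding to brain polar extract or Folch with 25% cholesterol. Labs differ on that unexplained preference, so anyone using that form should check it.

Those polymers, though, are built around buried farnesyl groups. My construct has no CaaX motif, so it carries none, and that route is closed. Release by imidazole is just what attachment through the tag predicts. I can conclude that tethering works, and estimate the bound fraction from pellet and supernatant lanes as usual.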